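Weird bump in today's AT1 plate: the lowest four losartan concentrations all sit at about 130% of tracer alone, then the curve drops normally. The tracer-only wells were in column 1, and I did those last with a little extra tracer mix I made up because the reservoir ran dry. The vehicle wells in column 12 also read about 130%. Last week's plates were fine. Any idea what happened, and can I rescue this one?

Your column 1 controls are almost certainly low because the top-up mix contained less tracer than the original. The vehicle wells and the four lowest losartan concentrations all agree, so they represent the true 100%, and column 1 is reading about 77% of that. A small pipetting error is easy when making a small volume, and the shorter incubation for those last wells may have contributed.

You can very likely rescue the plate. Provided column 12 received the original mix and the same vehicle concentration as the losartan wells, exclude column 1, normalise to column 12 and refit. Check that your nonspecific wells also had the original mix. If they didn't, use the fitted bottom plateau, as long as it is well defined. The top should now sit near 100%, and an IC50 within about two- to threefold of last week's would be reassuring. Rescaling alone won't change the IC50 if both plateaus were free in the fit, but it will if you had fixed the top at 100%. Record the exclusion and the reason.

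If you have any of both mixes left, comparing their fluorescence will confirm the cause. Should you be unsure whether the top-up reached any losartan wells, treat this plate as supporting data and repeat it.

Next time, make one batch with 20% extra plus the reservoir's dead volume, and put controls on both sides. If you still run short, note which wells get the new mix and give them their own controls.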